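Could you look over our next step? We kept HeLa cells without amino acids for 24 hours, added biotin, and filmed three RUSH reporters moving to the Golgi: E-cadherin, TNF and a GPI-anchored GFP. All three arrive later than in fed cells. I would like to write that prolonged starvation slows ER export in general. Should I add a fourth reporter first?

A fourth would share the weakness of the other three. Each arrival time includes biotin uptake and unhooking, so starvation could delay them all without slowing export. Put your effort into two different assays.

First, use a cargo held in mutant FKBP aggregates and release it with 50 µM synthetic FKBP ligand (SLF). Second, image endogenous SNAP-tagged ERGIC-53, which needs no trigger, every few seconds. Align new peripheral puncta at their appearance and compare initial brightening slopes. This is a proxy, since the protein recycles.

Run both beside RUSH in fed, 2-hour-starved and 24-hour-starved cells, giving triggers in each condition's own medium. The short starvation checks that each assay can detect slowing. Begin with about 20 cells per condition and three independent experiments.

For released cargoes, measure intensity within a Golgi marker every minute, scale it from baseline to peak, and fit 1 − exp(−kt). Report starved-to-fed ratios with confidence intervals for each assay.

Claim general slowing only if all three agree. The other two can look normal after long starvation while RUSH stays delayed, which supports only a cargo-specific or assay-specific effect.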